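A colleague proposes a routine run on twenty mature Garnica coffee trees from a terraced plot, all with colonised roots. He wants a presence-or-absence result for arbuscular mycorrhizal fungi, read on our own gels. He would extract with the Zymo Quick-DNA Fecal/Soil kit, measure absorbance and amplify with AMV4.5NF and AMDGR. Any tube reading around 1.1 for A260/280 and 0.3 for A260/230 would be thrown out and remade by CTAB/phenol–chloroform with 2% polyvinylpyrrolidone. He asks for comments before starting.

The step to remove is throwing tubes out. In mature, colonised Garnica roots, kit extracts with those readings give the expected band. CTAB extracts of these roots have slightly better ratios yet fail at the same nominal input, even with 2% polyvinylpyrrolidone. They might carry inhibitors, or inflated absorbance might cause them to be over-diluted. Either way, he would be trading a preparation that works for one that fails.

He should extract 250 mg of ground root with the kit, including the inhibitor-removal filter. A workable reaction contains 2 µL of extract, adjusted to 20 ng/µL by absorbance, in 25 µL of Taq mix with each primer at 1 µM. The programme is 35 cycles of 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

No low-ratio extract should be discarded until it has been through the following trial.

1. Take the original eluate and make 1:10, 1:50 and 1:250 dilutions.
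2. Amplify all four in two sets, adding a constant spike of amplifiable target DNA to one set.
3. Include the spike without extract, which must give a band, and a no-template control, which must give none.
4. Look at the unspiked set first. A band near 300 bp means that the extract is usable at that dilution. One band should be sequenced to confirm what it is.
5. If that set is blank and the extract weakens or abolishes the spike's band, clean it up or re-extract. Only when 1:250 still suppresses the spike is more dilution worth trying first.
6. If that set is blank and the spike is unaffected even by undiluted eluate, target is scarce or absent. Inspect the roots for colonisation and extract again.

I would approve the run with the CTAB fallback deleted and every extract that amplifies unspiked retained.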